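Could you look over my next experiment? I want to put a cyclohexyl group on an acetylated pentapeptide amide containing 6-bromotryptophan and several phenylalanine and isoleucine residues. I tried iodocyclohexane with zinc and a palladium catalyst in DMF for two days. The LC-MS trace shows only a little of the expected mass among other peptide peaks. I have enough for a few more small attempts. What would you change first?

Switch to anhydrous 3:2 DMF/DMSO, and check that your peptide dissolves in it at reaction concentration before adding zinc. Such hydrophobic peptides often dissolve badly in DMF alone, then couple sluggishly and shed bromine, which extra heat or catalyst seldom fixes. DMSO is compatible with the reaction, but keep DMF dominant, as pure DMSO usually yields less. The best proportion is not firmly established, so spend one attempt on 3:1. Choose between them by integrating product, starting bromide and the debrominated peak (78 Da lighter) separately at 220 nm.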